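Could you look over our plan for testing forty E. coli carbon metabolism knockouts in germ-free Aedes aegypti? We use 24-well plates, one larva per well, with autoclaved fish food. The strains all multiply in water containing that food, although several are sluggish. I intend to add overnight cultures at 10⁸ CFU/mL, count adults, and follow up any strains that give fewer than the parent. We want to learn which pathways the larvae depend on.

Screen all forty from about 10³ CFU/mL, and use 10⁸ only as a rescue comparison. Larvae digest the cells you add, and a heavy dose grown in rich medium probably replaces what the missing pathway would provide. A mutant that costs you a third to a half of your adults from a low start can look normal from a high one, so it would never reach your follow-up.

1. Try the parent at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL. Include uninoculated larvae and, if possible, a mutant known to be defective. Use the lowest dose that gives dependable development with the parent. This check matters because the advice rests on few mutants, and neither the best density nor the mechanism is settled.

2. Wash each culture and dilute it serially in sterile water. Calculate the addition as target density × final volume ÷ stock density. For 50 mL, dilute a 10⁹ CFU/mL suspension 10,000-fold and include 500 µL. Plate a sample to confirm the dose.

3. Give every strain that dose and the same food ration, and repeat in independent experiments. Run the high dose alongside, or later on the hits.

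4. Follow CFU in the water over time and in washed larvae, including fourth instars. This is how to treat your sluggish strains fairly, since it reveals whether they failed to multiply or colonize. Growth in water does not guarantee colonization.

5. Record adults, stalled larvae, dead pupae and time to develop. Fit a binomial mixed model to adulthood, with random effects for experiment and any flask that larvae shared.

6. Read development together with the counts. A deficit with normal counts points toward metabolic support, and recovery at 10⁸ is consistent with the added biomass compensating. Confirm by restoring the gene. A deficit with low counts remains unresolved, so repeat that strain at intermediate doses.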